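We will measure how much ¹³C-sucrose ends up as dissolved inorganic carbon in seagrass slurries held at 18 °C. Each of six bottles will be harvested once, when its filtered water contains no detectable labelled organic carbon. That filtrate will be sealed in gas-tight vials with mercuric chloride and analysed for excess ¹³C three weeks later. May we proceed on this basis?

Colleague's review: I paused over the gap between preservation and measurement, because whatever a preservative fails to stop goes on converting starting material into product. Mercuric chloride, even in quantity, doesn't always halt sediment microbes. In a typical time course they can respire leftover label in storage, and the vials must be screened against substrate loss measured in frozen aliquots.

To do that, they need labelled food, and your harvest criterion leaves them none. It covers fermentation products as well as sucrose, and the labelled biomass stays behind on the filter. Any native organic matter that they respire yields carbon at essentially natural abundance, which the calculation of excess ¹³C subtracts.

Please proceed. Store the vials as proposed, acidify them, and calculate the yield with the usual allowance for headspace CO₂.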